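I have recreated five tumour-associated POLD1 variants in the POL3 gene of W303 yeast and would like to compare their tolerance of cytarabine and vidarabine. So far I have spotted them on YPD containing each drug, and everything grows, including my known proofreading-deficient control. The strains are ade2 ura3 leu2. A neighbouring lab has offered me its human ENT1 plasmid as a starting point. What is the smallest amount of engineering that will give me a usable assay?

Integrate two human kinases, adenosine kinase (ADK) and deoxycytidine kinase (DCK), and switch to defined medium lacking thiamine, adenine, uracil and leucine. Under those conditions enough drug enters unaided, and what holds it back is the first phosphorylation. ENT1 plus DCK would supply transport you can do without and might leave vidarabine underactivated, since DCK much prefers cytarabine. Yeast's own adenosine kinase will not fill that gap.

Put both genes into one LEU2 construct, using the TEF1 promoter and CYC1 terminator for ADK and the ADH1 promoter and terminator for DCK. Restore ADE2 and URA3 separately.

Next, calibrate each drug on the engineered parent, your engineered proofreading control and a strain without the kinases. Try 10–20 μM first, spot threefold dilutions and watch for five days. Adjust until the parent grows and the proofreading control is inhibited, then test the five variants.

Confirm comparable kinase levels by blotting, and run gemcitabine, which should affect parent and proofreading control similarly. Save the ENT1 plasmid in case the response is weak despite good expression.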